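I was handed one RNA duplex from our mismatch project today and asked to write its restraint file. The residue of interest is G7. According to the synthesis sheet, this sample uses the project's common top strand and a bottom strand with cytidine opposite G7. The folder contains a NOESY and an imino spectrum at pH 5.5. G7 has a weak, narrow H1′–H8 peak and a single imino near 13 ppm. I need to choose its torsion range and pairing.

I should restrain G7 as anti in a Watson–Crick pair. I would distrust the weak NOE if another guanine sat opposite, because the two could exchange syn and anti roles and broaden the telltale syn peak. But this bottom strand supplies cytidine, and the narrow peak and imino shift both agree with ordinary G–C pairing. The low intensity simply reflects a long distance, so a methylated analogue would add nothing. I will calibrate against cytosine H5–H6, enter the three standard hydrogen bonds, and calculate one conformation.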